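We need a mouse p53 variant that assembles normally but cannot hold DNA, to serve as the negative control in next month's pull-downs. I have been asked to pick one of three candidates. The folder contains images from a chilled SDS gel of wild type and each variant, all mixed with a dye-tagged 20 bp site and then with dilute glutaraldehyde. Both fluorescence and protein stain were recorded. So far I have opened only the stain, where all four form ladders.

The ladders tell me that the candidates oligomerize, which p53 can do without DNA. Can this same gel answer the other half of the question? It can. Although the fixative has little reactivity toward double-stranded DNA, a short duplex remains with gently fixed p53 during cold SDS electrophoresis. If I assumed that all the probe had been released, I would overlook the image that separates these candidates.

I will lay the fluorescence over the stain and start with wild type. It should show dye around 260 kDa and at the double and triple tetramers, in proportions near 1 : 0.6 : 0.3. If wild type is dark, a dark variant means nothing.

Next I will divide background-corrected dye by protein stain for each band and compare it with the matching wild-type band. I want the variant with a normal protein ladder and dye no higher than a protein-only control, which I will run if it is missing.

Whether retained DNA is bonded or merely trapped is unknown, and a mutation might alter retention. I will therefore confirm my choice with a native gel shift before we prepare a large batch.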